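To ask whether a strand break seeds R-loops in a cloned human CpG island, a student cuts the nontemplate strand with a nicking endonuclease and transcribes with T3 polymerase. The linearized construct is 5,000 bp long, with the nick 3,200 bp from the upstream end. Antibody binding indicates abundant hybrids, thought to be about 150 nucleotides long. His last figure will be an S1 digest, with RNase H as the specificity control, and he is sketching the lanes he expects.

A quick reading would call stronger cutting after RNase H a failed control, although real R-loops can produce exactly that outcome.

Start from what the gel detects: fragments separate only when both strands are broken. The nick supplies one break, so the second depends on access to the template. While RNA covers that strand, S1 has little access. Once the RNA is gone, protection requires the nontemplate strand to return. Having a free end, however, it has often paired with itself, probably as hairpins. A hybrid-sized gap remains for S1 to attack.

The gap's upstream edge is fixed by the nick, predicting a discrete 3,200 bp fragment. Its downstream edge varies with hybrid length, predicting a smear around 5,000 − 3,200 − 150 = 1,650 bp. Most molecules should survive whole.

Gap lifetimes are unknown, so he should supply both enzymes simultaneously, with S1 titrated to barely cut the untranscribed, nicked construct. Unnicked, untranscribed and single-enzyme lanes should show little breakage. He should judge RNA removal separately, by disappearance of the S9.6 supershift.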